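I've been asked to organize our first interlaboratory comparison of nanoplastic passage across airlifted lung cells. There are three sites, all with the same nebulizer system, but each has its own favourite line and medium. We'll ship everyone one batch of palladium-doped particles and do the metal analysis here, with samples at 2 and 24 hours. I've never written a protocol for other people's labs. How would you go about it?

I'd have all three sites run one common line and medium alongside their own favourite. Otherwise you can't separate laboratory differences from model differences. Calu-3 is a sensible choice, shipped from one bank with a single lot of serum and inserts.

Write the protocol as a numbered bench sheet, fixing seeding density, days after airlift, time since apical liquid was last removed, dispersion, nebulized volume and sample volumes. Agree acceptance criteria beforehand, such as 10 to 14 days at the interface and TEER above 300 Ω·cm² for Calu-3. Specify deposited dose in µg/cm², checked by palladium on spare inserts, because identical nebulizers still deliver differently.

Lines also build different depths of surface liquid, and a deeper layer dilutes particles and lengthens their path, which may lower 2 hour passage. Have sites pipette it off about ten unrinsed spares per line at exposure time. Depth in µm is 10 × volume (µL) / area (cm²), reported as an upper bound below about 10 µm. Add the nebulized liquid's depth. If a deeper-layered line lags and then catches up, retest at matched depth before blaming the cells.

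Ask for three independent runs with triplicate inserts per time point, plus vehicle controls and cell-free inserts to show that particles cross the membrane. Have everyone move inserts to a clean plate after exposure, since aerosol landing in basal medium looks like passage. At 2 and 24 hours, collect apical wash, membrane with cells, and basal medium, aiming for 80 to 120% recovery.

Supply coded tubes and a common spreadsheet. Check palladium leaching and spike recovery in every medium, and digest samples in their collection tubes where possible, because particles stick to walls.

Before the main study, have a colleague follow your draft unaided, then run one pilot at each site. That will reveal the ambiguous steps and whether the 2 hour samples are measurable.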